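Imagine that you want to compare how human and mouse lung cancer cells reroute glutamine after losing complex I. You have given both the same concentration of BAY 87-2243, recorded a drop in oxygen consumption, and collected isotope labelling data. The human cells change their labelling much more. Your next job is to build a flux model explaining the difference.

Before modelling anything, ask whether both cultures actually lost complex I. This drug's fully blocking dose can vary some twentyfold between lines, so unequal inhibition can masquerade as different metabolism.

Titrate each line, uncouple with FCCP, and subtract the oxygen consumption that survives rotenone and antimycin. Pick the lowest dose that eliminates the remainder. Does it seem too high to be specific? Ask isogenic complex I knockouts, given pyruvate and uridine: three days of treatment should leave their growth unchanged. Then repeat the labelling at those doses and build your model.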